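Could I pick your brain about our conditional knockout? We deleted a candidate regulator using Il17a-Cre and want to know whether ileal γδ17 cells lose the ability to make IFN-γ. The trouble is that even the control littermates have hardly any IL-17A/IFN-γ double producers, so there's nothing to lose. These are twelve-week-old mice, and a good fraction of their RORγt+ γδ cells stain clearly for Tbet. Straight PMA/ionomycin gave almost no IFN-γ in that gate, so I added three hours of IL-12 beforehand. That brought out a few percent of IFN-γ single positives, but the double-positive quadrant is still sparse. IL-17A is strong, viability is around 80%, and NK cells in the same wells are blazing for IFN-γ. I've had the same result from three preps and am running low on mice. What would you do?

I'd swap the IL-12 for IL-23. Tbet+ gut γδ17 cells make little IFN-γ with PMA/ionomycin alone, and IL-23 is better than IL-12 at bringing out double producers, probably because these cells keep their type 17 identity and IL-23 receptor. Your NK and IL-17A signals show that the basic assay works.

Prime with 40 ng/ml mouse IL-23 for three hours without transport inhibitor, then add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 µl/ml) for another 3.5 hours. The size of the gain is uncertain, so split one control prep between IL-23, IL-12 (20 ng/ml) and no priming, plus a monensin-only well for background. If cells are scarce, prioritise IL-23 and the background well.

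If the response stays weak, check that your IL-23 is active, then try adding IL-1β, or IL-12 plus IL-18, at 10 ng/ml each, alongside IL-23 alone. You could also extend priming to 16 to 18 hours, with IL-7 at 5 to 10 ng/ml to help overnight survival.

Score total IFN-γ as well as double producers, because your single positives may be γδ17 cells that have switched off IL-17A. If your cross carries a Cre reporter, gate on that, as RORγt can fall too.

I'd hold back the knockouts until controls respond clearly. If they don't, sort the γδ17 cells and measure Ifng RNA or secreted IFN-γ after the same priming. Also stain a fresh aliquot from every mouse for Tbet, which this response requires and which gives you a genotype comparison regardless. Bear in mind that priming measures the capacity to make IFN-γ, rather than production in vivo.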